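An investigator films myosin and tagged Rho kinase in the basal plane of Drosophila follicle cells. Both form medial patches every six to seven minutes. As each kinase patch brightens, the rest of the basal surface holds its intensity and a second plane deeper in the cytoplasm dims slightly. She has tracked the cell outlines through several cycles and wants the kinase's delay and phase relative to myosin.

The usual approach is to average over each basal outline, and its flaw is that it cannot see protein moving from one part of that surface to another. Whether this matters follows from where the patch gets its protein.

Let the patch occupy fraction p of the surface and brighten by ΔI, while the remainder changes by ΔS. Weighting each part by its area gives the change in the cell mean:

ΔM = pΔI + (1 − p)ΔS.

If the remainder supplies the patch, then ΔS = −pΔI/(1 − p), and ΔM is zero. Myosin phosphatase comes close to this in follicle cells. That is why it has to be measured in a small region where myosin accumulates and compared with the cell-wide trace.

Here the remaining surface holds steady while deeper cytoplasm dims, indicating that kinase enters from outside the plane. Thus ΔS = 0 and ΔM = pΔI. Multiplying a signal by a positive constant changes neither its period nor its timing, so ordinary whole-cell means will answer her question.

1. Extract the mean of each channel within the tracked basal outline in every frame.
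2. Correct both traces for bleaching, so that shared fading does not dominate their correlation.
3. Divide each trace by its own time average.
4. Read the period T from the first autocorrelation peak at nonzero lag, checking that the channels agree.
5. Calculate C(τ) = corr[myosin(t), kinase(t + τ)] and take the peak within half a period of zero as the delay. Negative τ places the kinase first.
6. Convert the delay to phase with 360° × τ/T. A lead of one minute in a six-minute cycle, for example, would be −60°.
7. Apply the same extraction to an inert fluorophore as a routine check on focus and contraction, then summarize the delays across cells.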